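A water extract of a dried blood spot can gain the metabolite NAD+ while it sits in the freezer. Enzymes probably survive drying and make it from related compounds. A deficient person's stored extract may consequently give a reassuring reading.

Refrigerated cattle blood suffers a loss instead. Its neutrophils, short-lived white cells, begin programmed death within hours, so cells isolated in the evening perform worse than the morning's cells would have. The mechanisms differ, but in neither case does cold hold the sample as it was collected.

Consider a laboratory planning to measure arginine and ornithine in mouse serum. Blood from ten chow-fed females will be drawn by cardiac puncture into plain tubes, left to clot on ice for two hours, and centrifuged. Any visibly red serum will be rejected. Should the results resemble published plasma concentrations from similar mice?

Clotting time is also reaction time. As with the cattle blood, an active specimen is being entrusted to cold, and as with the extract, one metabolite can grow at another's expense. Arginase probably converts arginine to ornithine, so the serum should be suspected of understating the first and overstating the second. Healthy mice could appear deficient. The size of the error in clotted blood needs testing, by comparison with promptly separated plasma from the same draws.

Mouse whole blood held about two hours on ice can give plasma arginine below 20 µM and ornithine above 150 µM, and an apparently clean draw is no guarantee. To estimate circulating concentrations, replace serum with EDTA plasma. Centrifuge each tube immediately, quick-freeze the plasma, keep it at −80°C, and deproteinize promptly after thawing.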